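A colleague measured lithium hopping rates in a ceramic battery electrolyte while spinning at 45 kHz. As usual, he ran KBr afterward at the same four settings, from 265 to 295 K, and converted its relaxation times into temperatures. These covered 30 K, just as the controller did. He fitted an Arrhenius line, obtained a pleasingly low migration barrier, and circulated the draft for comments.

The barrier is provisional, because it rests on T1 alone. The matching 30 K ranges offer no reassurance, as the rotor may run further above the gas at one end than at the other. Near room temperature, T1 responds so weakly that small biases can enlarge the apparent range by half. A barrier would then come out roughly a third low, flattering the electrolyte. This does not happen in every laboratory, and he should establish whether it does here.

I would request two additions at the original spinning speed, flows and settings. One is the ⁷⁹Br shift temperature, T = T_ref − (δ − δ_ref)/0.025, with drift removed and the reference taken at a known temperature during slow rotation. It may disagree with T1 by something like 10 K. The other is a sealed rotor of neat methanol to arbitrate, using T = 409.0 − 36.54Δ − 21.85Δ² within 180–330 K. Here Δ is the hydroxyl-to-methyl gap, and all shifts are in ppm.

He should list offsets and spans, then refit on methanol alone if a second method supports its span to 1–2 K. Failing that, the draft should give a range of barriers. It should also note that external standards miss radiofrequency heating of the electrolyte itself.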